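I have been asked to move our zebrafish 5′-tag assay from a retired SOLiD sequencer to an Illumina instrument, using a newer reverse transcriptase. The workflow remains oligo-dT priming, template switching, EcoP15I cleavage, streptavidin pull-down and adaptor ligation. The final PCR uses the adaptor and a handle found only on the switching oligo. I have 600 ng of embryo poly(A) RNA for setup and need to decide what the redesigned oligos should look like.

Changing the sequencer does nothing about byproducts formed during library preparation. An oligo-dT primer with a bare 5′ end can give products containing its own sequence, so I will specify 5′ biotin-TEG on both it and the switching oligo.

Why wouldn't the beads remove those products if I labeled only the switching oligo? Possibly the enzyme copies to the primer's free end and switches there, giving the artifact both biotin and the handle. A bulky end group would obstruct that, although this explanation is untested. My labeled primer will drag poly(A) ends onto the beads, but with no switching handle they should not grow exponentially in PCR. I must therefore keep that handle unique when I add the Illumina sequences.

Support for the modification is slim and my enzyme is different, so I will split the RNA between modified and plain primers. Each reaction gets at least 100 ng and about 1.2 µM of each oligo. The modified version keeps biotin-TEG on both primers through the three cycles that make double-stranded cDNA. Before any filtering, I will compare the fractions of reads containing the primer or its reverse complement.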